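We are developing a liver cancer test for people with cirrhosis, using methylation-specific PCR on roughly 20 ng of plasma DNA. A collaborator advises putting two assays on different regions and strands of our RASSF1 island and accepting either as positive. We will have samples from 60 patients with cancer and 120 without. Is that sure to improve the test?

No. In low-input urine DNA for prostate cancer, such pairs often detect different patients, so combining them raises sensitivity, usually at a smaller cost in specificity. In plasma, treat the overlap as unknown.

Run both assays on all 180 samples. Calculate the fractions of cases and of controls detected only by the second assay. These are your sensitivity gain and specificity loss, and a redundant pair will add little to either. Keep the second assay if the added cancers justify the false positives, then accept either signal and count RASSF1 once.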